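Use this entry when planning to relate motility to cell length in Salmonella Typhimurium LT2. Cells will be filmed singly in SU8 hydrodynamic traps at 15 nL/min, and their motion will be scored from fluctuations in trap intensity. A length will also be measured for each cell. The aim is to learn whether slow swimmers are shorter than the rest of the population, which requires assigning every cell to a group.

The usual approach splits the histogram of whole-film scores at its valley, but this puts capable swimmers in the slow group. Trapped LT2 cells switch between high and low motion, and those filmed mainly while quiet score low. Mixing them in can blur a real length difference.

1. Film for 3–5 minutes at 50 frames per second and trim entry and exit, which are not confined motion.

2. Plot the standard deviation of mean trap intensity in a sliding 5-second window, divided by the empty-trap value. Inspect low scorers before grouping anything, since a rise to the high level reveals a switcher.

3. Where cells switch, try fitting two Gaussians to the pooled windows, weighting cells equally, and cutting where the weighted densities cross. Provisionally call cells slow if over 90% of their windows fall below the cut, fast if under 10% do, and otherwise switching. This is a starting rule, without an established gain in accuracy.

4. Vary window, cutoffs and duration to see whether the conclusion holds. Resample cultures and cells for errors, because windows overlap.

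5. Compare lengths using the cells that stay slow, state the duration, and report length against time spent slow as a separate result.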